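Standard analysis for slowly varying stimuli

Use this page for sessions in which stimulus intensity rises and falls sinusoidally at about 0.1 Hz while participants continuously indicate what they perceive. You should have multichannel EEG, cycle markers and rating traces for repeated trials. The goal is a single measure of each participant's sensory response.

1. Plan to measure only the stimulus frequency, f0. Summing harmonics can inflate the result because rating can generate them.
2. Collect matching unrated trials to expose task effects. High-pass no higher than 0.02 Hz to preserve slow activity.
3. Inspect and remove recurring transients, which can masquerade as oscillations. In all conditions, analyze raw − A + B. A is the raw trial's 0.5-second moving mean. B is A after a 2-second median filter and a Gaussian filter 1 second wide at half maximum.
4. At preselected electrodes, Fourier transform whole cycles and average log power across trials. Subtract the mean of f0's two unpadded neighbors from its value to discount background.
5. Confirm that group scores are reliably positive and that phase coherence, |mean(exp(iφ))|, beats random phases. Otherwise report no reliable response, a real possibility with sound.
6. Compare conditions at every frequency, because the evidence that rating spares f0 is slim. Include a harmonic only if unrated trials show it, and measure it there. Lacking those trials, flag harmonics as possibly task-related and f0 as provisional.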